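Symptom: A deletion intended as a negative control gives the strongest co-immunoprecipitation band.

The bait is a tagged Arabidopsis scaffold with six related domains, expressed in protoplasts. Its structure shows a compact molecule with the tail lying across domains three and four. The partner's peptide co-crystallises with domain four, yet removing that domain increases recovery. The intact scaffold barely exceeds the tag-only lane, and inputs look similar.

Most people first remake the plasmid or wash the beads harder, assuming that a lost site must mean less binding. That assumption requires the other sites to stay equally accessible. Here domain four touches the tail, and removing it may unfasten the scaffold. Newly exposed domains could then capture more partner than the closed wild-type ever did.

Stop using the deletion as a negative control. Instead, replace the most buried hydrophobic residues of the partner's motif with alanine, which should prevent binding at every domain that recognises it. Test both partner versions against both baits in at least three experiments. Divide partner signal by captured bait, and avoid quoting fold changes over a wild-type band that is near background.

Next, pull down with short fragments covering domain four, the other candidates and a predicted non-binder. If other fragments bind and the gain needs the motif, infer additional sites and keep the crystal structure. Opening remains a hypothesis until you have tested an independent activating mutation, both alone and combined with the deletion.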